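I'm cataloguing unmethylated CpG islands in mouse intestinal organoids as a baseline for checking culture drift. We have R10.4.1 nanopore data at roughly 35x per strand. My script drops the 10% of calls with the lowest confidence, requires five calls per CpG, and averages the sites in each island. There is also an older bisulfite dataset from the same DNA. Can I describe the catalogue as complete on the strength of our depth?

No. Even at that depth, roughly one island CpG in ten may be missing. A coverage model spreads discarded calls evenly, whereas real failures cluster at certain sites. These appear to be disproportionately unmethylated, so your island averages may be inflated.

Keeping your genome-wide cutoff and strand handling unchanged, export total calls (N) and accepted calls (V) for every CpG. Divide the number of island sites having N ≥ 5 but V < 5 by the number of all island sites. State the share with N < 5 alongside it. Do likewise for GC bins and CpG-rich and CpG-poor promoters, and judge your power to detect drift from the real V values.

Next, rebuild the catalogue without sites that lost over 10% of their calls and see which islands change class. Look up missing, high-rejection and remaining sites separately in the bisulfite data. If the gaps matter, test a gentler cutoff or different caller.

My estimate is tentative and depends on caller version, so publish your own count.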